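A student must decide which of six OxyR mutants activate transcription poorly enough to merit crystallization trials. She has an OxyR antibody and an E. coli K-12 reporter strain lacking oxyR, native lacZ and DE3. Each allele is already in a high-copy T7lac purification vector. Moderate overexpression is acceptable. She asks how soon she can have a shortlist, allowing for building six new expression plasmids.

The alleles already sit in a high-copy T7lac vector, and only modest expression is needed.

**1. Must her schedule include cloning?**
Possibly not. Such plasmids can give IPTG-adjustable, above-native expression without T7 polymerase, saving about a week.

**2. What should come first?**
She should transform the reporter strain and immunoblot cultures grown at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Success is not guaranteed, and absent or unresponsive protein would justify subcloning.

**3. Which mutants make the shortlist?**
She should keep those that activate weakly at doses giving the same protein abundance as her wild-type construct.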